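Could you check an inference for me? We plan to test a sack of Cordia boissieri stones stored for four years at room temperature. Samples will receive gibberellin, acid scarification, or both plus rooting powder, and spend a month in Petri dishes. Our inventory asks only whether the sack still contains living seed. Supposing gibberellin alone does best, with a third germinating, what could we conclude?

Several treatments will share one test environment, and that can make those suited to other conditions look worse than they are. It matters when a decision rests on their order. A nursery could be badly misled here, since gibberellin alone can beat the combination in dishes yet trail far behind in irrigated containers, possibly through leaching of the hormone.

Your inventory entry, though, doesn't depend on which treatment wins. The dishes may well underrate the combination, but they cannot make a dead embryo grow a root. Germination under any treatment answers your question, and reversing the ranking would leave that answer untouched.

Run the dishes as planned. With that result, you could conclude that roughly a third of the stones, at least, hold living seed, and mark the inventory accordingly.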